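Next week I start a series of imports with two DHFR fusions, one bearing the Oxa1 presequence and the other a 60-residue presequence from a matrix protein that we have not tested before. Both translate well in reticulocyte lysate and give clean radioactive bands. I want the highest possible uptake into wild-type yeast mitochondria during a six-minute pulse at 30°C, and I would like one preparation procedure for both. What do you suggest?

Decide separately for each fusion. The tempting common procedure, ammonium sulfate followed by 8 M urea, can help a weak presequence yet handicap a strong one. Strong presequences appear to recruit delivery factors during translation, and losing these can cost more than unfolding DHFR gains.

For Oxa1-DHFR, skip that treatment and any predilution. Give 50 µg of mitochondria ten minutes at 30°C in import buffer plus 2 mM ATP and 2 mM NADH, then start the reaction with lysate and mix. Begin with 1% lysate and titrate upwards. At six minutes, add nine volumes of ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

For the new fusion, length does not prove strength, and too few presequences have been examined to predict its response. Halve a translation, denature one half, and import equivalent portions under your planned conditions. Incubate on ice for 30 minutes with 100 µg/ml proteinase K, including de-energised controls to account for protease-resistant DHFR. Use urea for this substrate only if it yields more protected mature protein in absolute terms.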